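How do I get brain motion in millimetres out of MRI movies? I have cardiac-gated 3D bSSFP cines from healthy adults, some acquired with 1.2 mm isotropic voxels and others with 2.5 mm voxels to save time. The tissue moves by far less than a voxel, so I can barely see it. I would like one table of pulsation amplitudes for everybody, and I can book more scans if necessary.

These movies are assembled from many heartbeats, and tiny movements register as brightness changes. Phase-based optical flow converts those changes to displacement, but voxels coarser than about 1.8 mm can inflate the answer, even with matched matrix and physical smoothing. So don't pool your scans yet.

You might expect large voxels to average motion down. However, the estimator divides temporal phase change by spatial phase gradient, so blur need not reduce it, and fluctuating mixtures of tissue and cerebrospinal fluid may pass for movement. That explanation is untested, and the evidence gives no correction factor.

1. Acquire everyone at one resolution between 1.2 and 1.8 mm. Before including the coarse data, scan one volunteer both ways and compare the difference with scan-rescan variability.
2. Pad to a common matrix, which determines the filters. Image padding preserves voxel spacing, whereas k-space padding changes it.
3. Apply a six-orientation complex steerable pyramid to each frame, obtaining responses R with amplitude A and phase φ.
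4. Repeat the cycle five times and keep cardiac harmonics one to four of the phase changes Δφ.
5. Calculate ∇φ = Im(conj(R)∇R)/A², demodulating before differentiation and restoring the carrier analytically.
6. Find u minimizing Σ W·A²(∇φ·u − Δφ)² over orientations, the two finest levels and a Gaussian window W, initially with σ = 6 mm. Convert u to millimetres.

Amplify each level and temporal band separately, keeping those that move coherently. Widen σ until the field settles, then freeze your settings. Mask anything moving over 1.5 voxels, log heart rate and check the raw movies for global flicker. Label your table as apparent displacement, and check its amplitudes against DENSE or time-integrated phase-contrast velocities.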